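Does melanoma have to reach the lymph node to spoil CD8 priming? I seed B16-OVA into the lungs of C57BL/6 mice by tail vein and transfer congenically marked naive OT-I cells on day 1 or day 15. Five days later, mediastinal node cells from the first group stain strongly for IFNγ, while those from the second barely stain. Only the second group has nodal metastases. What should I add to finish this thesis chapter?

Probably not, and the group you most need is established tumor with clean nodes. Your present groups differ in both invasion and time since injection. Day 1 probably looks good because dying injected cells activate antigen-presenting cells. Within a week, expect small nodules to supply enough antigen for activation yet produce few effectors.

1. Transfer dye-labeled cells on days 1, 7 and 15, and into unchallenged mice. Regard day 1 as a positive control. Use identical intervals from transfer to harvest.
2. Repeat with a stable, noninvasive melanoma carrying the same antigen. Aggressive cells can invade between a day 7 transfer and its harvest, and the stable line also tests whether progressive growth matters.
3. Determine nodal status on transfer and harvest days. Run quantitative PCR for a tumor-specific transcript relative to a housekeeping gene, setting the threshold from unchallenged nodes. Spike in 1 to 1,000 tumor cells to establish sensitivity, aiming for about ten per million. Confirm by outgrowth in culture or fluorescent tumor labeling.
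4. Stain donor cells for CD69 at 24 hours, since expression is transient. In parallel mice, stain intracellular IFNγ five days after transfer, following five hours with peptide.
5. Read the results together. Low IFNγ with baseline CD69 suggests antigen ignorance. Low IFNγ with normal CD69 suggests incomplete differentiation. Confirm division by dye dilution, and check IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude another effector fate.

If the defect appears in nodes that remain tumor-free, invasion is unnecessary. If the stable line causes it too, so is progressive growth.

The supporting evidence is narrow, resting on related lung melanomas and one strong foreign antigen, and results elsewhere are mixed. Use your day 7 groups to check it before writing. Leave the mechanism open, because either weak dendritic cell activation or suppressive factors draining from the tumor could explain it.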